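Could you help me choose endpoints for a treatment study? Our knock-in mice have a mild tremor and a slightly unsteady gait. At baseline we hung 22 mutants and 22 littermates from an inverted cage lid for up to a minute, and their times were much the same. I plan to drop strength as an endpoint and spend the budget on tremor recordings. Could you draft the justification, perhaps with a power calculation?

Keep strength on the list for now. A weak mouse can last the minute by staying still, hooking its hind paws over the bars and wrapping its tail. Power calculations concern lid time only, so you could be discarding a large, treatable deficit.

Before fixing the endpoints, film the lid test and score time moving, hooking and tail wrapping.

Then mount a 3 mm metal rod, about 90 cm long, between posts roughly 60 cm above padding. Give each mouse three trials of up to 60 seconds. Record fall time, whether it lifts its hind paws to the rod, and whether it travels. Reaching a post counts as success. Healthy mice usually inch along upside down, while impaired mice dangle.

Analyze trials separately, since only controls may improve. Use Welch's test, or censor successes if they are common.

If practiced controls mostly succeed and mutants do not, make the rod an endpoint and size the study from those data. It reflects coordination and trunk control as well as strength. The approach rests on one mutant line, so confirm that your videos support your times.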